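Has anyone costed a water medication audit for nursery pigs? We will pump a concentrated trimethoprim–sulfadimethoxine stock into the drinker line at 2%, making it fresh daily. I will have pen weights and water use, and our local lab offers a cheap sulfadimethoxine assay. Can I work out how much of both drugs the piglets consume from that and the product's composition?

Pay for a trimethoprim assay as well. With one liquid product in one lamb watering system, it is known that most trimethoprim can fail to arrive while sulfadimethoxine stays near target. Calculating from the composition can then exaggerate its dose more than tenfold. How far this extends to pig units is unsettled, but your concentrated stock makes it worth checking.

Draw water from several drinkers before each fresh batch and 1, 4, 8 and 12 hours later. Check each drug against its target, then calculate its dose as measured concentration times water drunk, divided by weight. Allow for spillage.

As for why it happens, the best guess is that trimethoprim precipitates. Deposits build up, and water dissolves only about 0.4 g/L. That explanation is unconfirmed, and the drug might instead stick to pipes or biofilm. The cause affects which repair to try, such as weaker stock or line cleaning, and neither is proven. It makes no difference to your audit. Measure both drugs at the drinkers, and repeat after any adjustment.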